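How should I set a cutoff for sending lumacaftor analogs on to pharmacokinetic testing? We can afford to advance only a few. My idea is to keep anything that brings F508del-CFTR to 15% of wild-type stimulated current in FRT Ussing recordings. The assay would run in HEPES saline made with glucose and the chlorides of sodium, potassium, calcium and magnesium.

Change the bath before choosing a cutoff, or you could discard useful compounds. Yours lacks phosphate, which makes lumacaftor-rescued current roughly 2.5- to 4-fold smaller. Wild-type current does not measurably move, so your percentages should fall too.

Record in Krebs-Ringer with 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄ and apical sodium, including vehicle, lumacaftor and wild-type controls. Analogs may not all shift equally, so retest any already measured without phosphate instead of rescaling them. Then set the threshold against those controls, specify the buffer it applies to, and advance the compounds that clear it.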